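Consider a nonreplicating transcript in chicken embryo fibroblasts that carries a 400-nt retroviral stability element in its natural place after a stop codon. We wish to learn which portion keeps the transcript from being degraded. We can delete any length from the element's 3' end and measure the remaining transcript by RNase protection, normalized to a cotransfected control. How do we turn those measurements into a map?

Let d be the number of nucleotides deleted, and let R(d) be the normalized RNA level divided by that of the intact construct. Call a construct active when its replicates lie near 1 and clearly above the no-element control.

1. **Start with what a deletion changes.** It removes sequence, creates a new junction and brings downstream RNA closer. R(d) reflects all of these together.

2. **Ask what each outcome proves.** An active construct proves that the missing d nucleotides are unnecessary at this site. An inactive one shows only that this particular molecule is poorly protected.

3. **Ask whether failures add up.** Stopping after several would be valid if R could never climb again. For this element it does climb. R is reduced around d = 40, 80 and 120, but near 1 from 133 to 153, where the flanking hairpin is wholly absent.

4. **Derive the sampling rule.** Since failures cannot exclude a deeper success, test two or three larger values of d, including one that clears the entire neighbouring predicted structure. Replicate them beside both controls.

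5. **Derive the boundary.** The retained length is 400 minus the largest active d. Here that is 400 − 153, or about 250 nt, whereas stopping early would retain all 400. If no deeper cut were active, the last success would give a working boundary, and an equally long scrambled replacement would help separate sequence from spacing.

6. **Confirm the core.** Join the 5' and 3' trims, then measure the same construct with wild-type and dominant-negative Upf1. Inhibiting decay raises unprotected RNA, while protected RNA is near normal either way.

7. **Fix the scope.** Every R was measured at one position. The 155-nt core fails behind a premature stop further upstream, where all 400 nt succeed.

We therefore draw the native-site boundary at the deepest active cut, and carry the full element to any new site.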